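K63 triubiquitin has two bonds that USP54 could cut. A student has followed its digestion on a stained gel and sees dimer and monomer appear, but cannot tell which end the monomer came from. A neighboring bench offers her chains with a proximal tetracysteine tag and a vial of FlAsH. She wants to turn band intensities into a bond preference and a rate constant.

Let k_p and k_d be the apparent rate constants for cutting the proximal and distal bonds. If trimer loss is approximately first order, its remaining fraction is

F(t) = exp(−k_obs·t), where k_obs = k_p + k_d.

Both routes yield a dimer and a monomer. A proximal dye distinguishes them, since proximal cutting releases fluorescent monomer and distal cutting releases fluorescent dimer. Their early ratio approximates k_p/k_d.

Well below substrate saturation, k_obs ≈ (kcat/KM)[E]. If the label leaves only a fraction a of normal activity, this becomes

k_obs ≈ a(kcat/KM)[E].

A good fit therefore cannot reveal interference, and raising [E] restores speed while leaving the error intact. FlAsH impairs USP54, making a less than one by an unestablished amount. She should choose TAMRA–maleimide and check it against unlabeled chains, for which a is one by definition. The procedure follows.

1. To fix the dye's position, replace the acceptor ubiquitin's terminal glycine with a short, single-cysteine tail. React 180 µM K63 diubiquitin to completion with 1.8 mM acceptor, using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C, then purify by cation exchange.
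2. Attach TAMRA–maleimide (1.1 equivalents, PBS, 1 mM TCEP, one hour, room temperature). Add 5 mM DTT, dialyze and run size exclusion.
3. Choose [E] with unlabeled trimer, then verify that a is near one through matched Coomassie time courses. If it is lower, examine the tag alone and free dye separately.
4. Follow 3 µM substrate with initially 300 nM USP54 in PBS plus 5 mM DTT at room temperature. Sample across 1–60 minutes, including low conversion. Scan 4–12% Bis-Tris gels for TAMRA, then stain them.
5. Assign the bond from the earliest products, expecting fluorescent monomer and slowly cleaved unlabeled dimer. Fit F(t) for the apparent rate.
6. For kcat/KM, measure fluorescence polarization with 50 nM substrate and roughly 0.06–4 µM enzyme, taking the linear slope of k_obs against [E].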